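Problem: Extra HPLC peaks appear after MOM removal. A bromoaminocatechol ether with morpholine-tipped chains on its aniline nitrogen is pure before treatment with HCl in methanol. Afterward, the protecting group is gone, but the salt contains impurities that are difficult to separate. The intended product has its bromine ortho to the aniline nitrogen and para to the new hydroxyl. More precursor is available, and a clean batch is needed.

Suspect debromination and chlorine substitution, both of which HCl can cause here. Their LC-MS ions lie 78 and 44 units, respectively, below the ⁷⁹Br product ion. Cooling or stopping early leaves chloride present, so change to HBr, which lets released bromine return without competing chlorination. Treat fresh free base in dry methanol at −60 °C dropwise with 4 equivalents of acetyl bromide. Warm after 30 minutes, stir about 12 hours at room temperature, and evaporate to collect the hydrobromide. Experience with this remedy is limited, so confirm it on a small sample.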